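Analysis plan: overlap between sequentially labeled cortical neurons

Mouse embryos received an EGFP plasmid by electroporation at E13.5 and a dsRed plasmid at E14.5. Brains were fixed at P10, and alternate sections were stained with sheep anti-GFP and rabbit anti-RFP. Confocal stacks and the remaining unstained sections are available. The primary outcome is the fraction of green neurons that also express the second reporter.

Counting will begin only after EGFP-only tissue has tested red-negative with the complete antibody panel. Some rabbit anti-RFP reagents bind EGFP, so a direct count could assign singly labeled neurons to both cohorts while red-only neurons looked normal. How strongly this occurs in sections is unknown.

1. EGFP-only and dsRed-only brains will be processed and imaged identically to the study brains. Red intensity will be assessed at all EGFP levels.
2. Any red in EGFP-only neurons will prompt omission of anti-RFP. Persistence will direct us to secondaries, bleed-through or autofluorescence. Disappearance will trigger antibody replacement and fresh controls.
3. If no replacement passes, we will score native dsRed in reserved sections without anti-RFP, noting possible undercounting.
4. Thresholds must reject EGFP-only neurons and retain dsRed-only neurons.
5. We will report observed overlap f, the red-positive fraction c of EGFP-only controls, and the estimate (f − c)/(1 − c), which assumes matched EGFP levels and full dsRed detection. Values of c near one will require restaining.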